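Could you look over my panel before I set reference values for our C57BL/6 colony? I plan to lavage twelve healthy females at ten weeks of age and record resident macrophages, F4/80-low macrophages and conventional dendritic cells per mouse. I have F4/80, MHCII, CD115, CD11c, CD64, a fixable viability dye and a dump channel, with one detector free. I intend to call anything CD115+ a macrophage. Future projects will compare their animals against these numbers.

Give the free detector to intracellular RELMα. Among F4/80-low MHCII+ cells, those expressing both CD115 and CD11c are of mixed origin, so your rule risks a baseline too high in macrophages and too low in dendritic cells. Your CD64 won't tell them apart.

Dump dead cells, T cells, B cells, neutrophils and eosinophils, and count F4/80-high residents as usual. In the F4/80-low MHCII+ gate, record CD115+ CD11c− events as macrophages and CD115− CD11c+ events as dendritic cells. Once surface staining is finished, fix, permeabilize and add anti-RELMα, placing the boundary with a fluorescence-minus-one control. Double positives above it join your macrophages, and those below it get a separate reference value.

Will that settle every cell's identity? It won't, but you can rely on the positives in mice like yours. Their replenishment depends strongly on CCR2, which identifies them as monocyte-derived. The negatives are probably dendritic cells, although monocytes lack RELMα too, and some could be their descendants that haven't turned it on. Enter that fraction as "probable dendritic cells" and keep it out of the colony's macrophage figure.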